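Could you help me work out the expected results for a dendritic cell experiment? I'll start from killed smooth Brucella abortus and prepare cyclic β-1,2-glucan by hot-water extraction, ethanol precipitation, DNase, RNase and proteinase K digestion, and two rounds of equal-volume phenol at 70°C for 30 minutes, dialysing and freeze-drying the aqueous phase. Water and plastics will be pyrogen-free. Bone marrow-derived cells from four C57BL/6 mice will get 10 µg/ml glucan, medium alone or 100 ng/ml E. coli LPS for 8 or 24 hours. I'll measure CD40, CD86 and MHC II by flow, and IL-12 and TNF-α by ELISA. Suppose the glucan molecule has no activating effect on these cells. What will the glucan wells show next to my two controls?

The glucan wells should look essentially like medium alone at both times, with baseline CD40, CD86 and MHC II and little or no IL-12 or TNF-α. The E. coli LPS wells should show clear activation, with abundant TNF-α by 8 hours, IL-12 accumulating, and surface markers most clearly raised at 24 hours.

The thing to consider with any polysaccharide from a Gram-negative organism is whether enough LPS comes along to activate the cells by itself. With many bacteria it would, because their smooth LPS enters the aqueous phase of a hot phenol extraction. Smooth Brucella LPS is unusual in partitioning mainly into the phenol phase, so your two extractions move it away from the glucan you keep.

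Whatever remains is also a poor stimulus. Brucella lipid A has unusually long acyl chains and is roughly hundreds of times less potent at TLR4 than that of E. coli. Even allowing for 1% carryover by mass, your wells would contain 100 ng/ml of Brucella LPS, well below the microgram-per-millilitre amounts generally needed for appreciable activation. The nucleases, proteinase K and phenol deplete nucleic acids and lipoproteins, while pyrogen-free materials guard against introducing ordinary endotoxin.

Some spontaneous maturation is normal in bone marrow cultures, so compare each mouse's treated cells with its own medium wells. Across all four mice, expect glucan to track that baseline and only LPS to rise clearly above it.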